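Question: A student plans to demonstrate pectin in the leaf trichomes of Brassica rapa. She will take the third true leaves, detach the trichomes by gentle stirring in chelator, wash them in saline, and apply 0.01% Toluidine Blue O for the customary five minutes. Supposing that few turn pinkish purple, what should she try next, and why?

Model answer: The test applies a dissolved substance to a largely unharmed surface. Being in solution does not guarantee getting through, and poor entry produces false negatives. For example, a fully dissolved insecticide can seem inactive on psyllids until a little surfactant is added, which probably improves uptake through their wax.

Here the dye must enter the trichome wall to meet pectin. If it does so slowly, she will underestimate the positives and may wrongly blame the chelator for stripping them.

She should next stain for longer. In Arabidopsis, vortexed trichomes colour in five minutes, but stirred ones should have about an hour, probably because undamaged walls slow the dye. Whether Brassica behaves alike needs checking, so she should score aliquots after 30, 60 and 120 minutes in darkness. A vortexed aliquot should confirm that the dye works, and Ruthenium Red offers a second test for pectin. Loss becomes a reasonable suspicion only if both Ruthenium Red and the extended incubation give weak colour.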